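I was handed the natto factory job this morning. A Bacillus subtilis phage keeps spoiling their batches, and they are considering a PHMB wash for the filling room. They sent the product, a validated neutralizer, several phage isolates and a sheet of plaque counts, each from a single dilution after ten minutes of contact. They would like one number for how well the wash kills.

What would a missing plaque mean here? The phage might be destroyed, but PHMB can also stick intact phages together. Ten survivors in one cluster would give me one plaque, and I would record 90% kill. The neutralizer paperwork is no help, since those phages never touched active wash. The evidence I know of is sparse and concerns other phages, so I need to see how these behave.

Above all, I need several times and several dilutions to compare. For each isolate I'll start with at least 10⁷ plaque-forming units (PFU) per mL, add soybean residue as realistic soil, and run the label dose, a dose on either side, and water. I'll do that independently three times. I'll draw samples before dosing and at 2, 10, 20 and 30 minutes, putting 0.1 mL straight into 4.9 mL of neutralizer. Mixing and waiting must match throughout.

I'll plate every tenfold step, even past where I expect the first blank, in case clusters come apart. Each step gets its own titer: plaques × 50 ÷ (mL plated × dilution).

Then I have two questions. Do neighboring dilutions agree? With equal volumes and N plaques between them, the weaker should hold about N/11, with standard deviation 0.29√N. And does the titer stay down over time, allowing for the scatter in water?

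If both answers are yes, they get log₁₀(control ÷ treated), labeled as PFU reduction because stable clusters would slip through. If either is repeatedly no, I mustn't average it away. I'll say that I suspect aggregation and cannot quantify inactivation, and give the highest well-supported titer at or after ten minutes as minimum survival. That alone may show the wash misses four logs.

Before I write "kills," I want electron micrographs with and without treatment. Intact bunches would suggest aggregation, while empty heads or detached tails would show damage. I'll skip the protein gel, since unchanged bands would settle nothing.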